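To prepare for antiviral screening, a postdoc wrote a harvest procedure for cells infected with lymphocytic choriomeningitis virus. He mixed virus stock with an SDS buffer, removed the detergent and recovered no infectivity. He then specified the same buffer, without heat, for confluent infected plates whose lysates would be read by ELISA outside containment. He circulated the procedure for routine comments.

Trying a powerful detergent on virus stock is the usual first move, but it cannot clear infected plates. With hantaviruses, unheated 1% SDS can leave cells infectious where gentler 0.5% NP-40 leaves nothing detectable. That ranking may not hold for his virus, so he must check directly.

He should lyse his heaviest infected monolayers in the smallest intended volume, remove the reagent, passage the material on fresh cells and detect virus by immunostaining. Saline-treated infected cells and spiked, processed uninfected lysate must both yield virus. Growth from any treated replicate rules the procedure out, and a pass still requires biosafety review.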